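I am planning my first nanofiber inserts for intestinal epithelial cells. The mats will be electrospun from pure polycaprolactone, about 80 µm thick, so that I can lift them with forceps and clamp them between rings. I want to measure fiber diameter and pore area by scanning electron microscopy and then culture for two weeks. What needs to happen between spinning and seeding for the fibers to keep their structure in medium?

Dry the mats, mount them directly, disinfect them and seed as usual. They need no stabilizing treatment.

You may come across more elaborate protocols for very thin gelatin. That material dissolves in culture unless it is crosslinked, and humid glutaraldehyde vapor can swell and fuse its fibers along the way. When bare gelatin fuses or is too delicate to mount, a thick, dissolvable backing of polyvinylpyrrolidone fibers is worth trying. Your mats are pure polycaprolactone, which is insoluble in water and has no amines for glutaraldehyde to crosslink. They are also thick enough to lift, so a backing would have no job to do.

The ordinary routine is as follows.

1. Dry the mats under vacuum at room temperature overnight to remove residual solvent.
2. Sputter-coat a spare piece and image several separate fields. Measure fiber diameter and pore area using the same magnification and threshold throughout.
3. Cut discs, peel them from the collector and clamp them flat without stretching. Discard any with tears or pinholes.
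4. Soak the assembled inserts in 70% ethanol for about 30 minutes, which disinfects them and helps wet the hydrophobic pores. Do not autoclave them, because the polymer melts near 60 °C.
5. Rinse three times in sterile buffered saline, keeping the mats wet from this point onward.
6. Apply your usual attachment coating, such as collagen, and then equilibrate the inserts in medium.
7. Seed at your normal density, with medium on both sides and no bubbles trapped underneath.

Polycaprolactone degrades over months to years, so two weeks in ordinary medium should leave the fiber network essentially as you spun it. For an end-point image, keep one cell-free insert alongside the cultures, then rinse it in water and dry it before microscopy. Go ahead with the plain mats, with neither a vapor step nor a support layer.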